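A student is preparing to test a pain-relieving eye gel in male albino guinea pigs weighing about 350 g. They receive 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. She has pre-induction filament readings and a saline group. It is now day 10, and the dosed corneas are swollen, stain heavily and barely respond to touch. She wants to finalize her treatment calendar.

**1. What is wrong with the usual practice of starting treatment after a week or so?**

It places the baseline in a temporary numb phase, probably caused by acute injury. By day 21, the same dosing typically yields hypersensitive corneas, so any gel effect would be tangled with that reversal. Abandoning the animals as permanently denervated would also be premature.

**2. What calendar should she use?**

She should continue induction under veterinary monitoring, with humane endpoints for worsening ulcers, and take the baseline on day 21. Starting at 60 mm, she shortens the filament by 5 mm until two of three touches cause blinking. If swelling and ulcers have largely resolved, dryness persists and responses occur at longer lengths than in controls, she randomizes. Treatment runs on days 22–35, with both inducing agents continued. The timing rests on limited evidence, so animals that do not qualify need a welfare review and later retesting.

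**3. What would count as pain relief?**

Gel-treated animals should move toward normal thresholds without corneal deterioration, while concurrent vehicle animals remain hypersensitive.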